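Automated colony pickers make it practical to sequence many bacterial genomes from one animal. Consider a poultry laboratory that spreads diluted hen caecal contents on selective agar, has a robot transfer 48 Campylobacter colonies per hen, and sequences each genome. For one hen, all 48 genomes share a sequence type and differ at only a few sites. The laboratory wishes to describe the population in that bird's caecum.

Genome sequencing describes each isolate precisely, but it cannot recover what the robot left behind. Like a person, the instrument selects discrete colonies. The familiar 95% limit on other types, 1 − 0.05^(1/48), or about 6%, therefore covers only pickable colonies. Equally abundant types may be growing on that very plate, and the sequenced type may be a minority in the hen. Spreading growth is a possible but unproven explanation. Additional picks would share the bias.

Composition requires two bulk measurements. Extract DNA from bead-beaten caecal contents and from a sweep of everything on the plate. Dilute the extracts, amplify the porA short variable region in triplicate, and sequence deeply with blanks. After resolving exact variants and removing artefacts, subsample to a common depth at which rarefaction curves have levelled off.

Direct reads estimate abundance, while sweep reads show culturability. Their disagreement is the Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ), where pᵢ and qᵢ are each type's two proportions. Finally, find the genomes' porA allele in the direct profile to see whether it actually leads. Evidence across media is limited, and a known mixture helps reveal PCR bias.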